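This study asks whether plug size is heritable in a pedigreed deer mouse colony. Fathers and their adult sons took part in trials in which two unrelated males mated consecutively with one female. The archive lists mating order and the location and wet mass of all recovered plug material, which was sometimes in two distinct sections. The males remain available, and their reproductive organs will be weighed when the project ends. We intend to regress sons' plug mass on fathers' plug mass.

Individual plug mass will be coded as missing for both males in every trial with a suspected mixed plug, including those with two distinct sections. Sections need not correspond to males. In bank voles, the cervical section can combine both ejaculates while the rear section holds only some of the second. Assignment by location could thus put an unrelated rival's material into a father's or son's value. Evidence for such mixing is limited, and its frequency in deer mice would have to be established by labelling, so no correction will be applied.

The regression will instead use plugs from new single matings, held after at least seven days of rest. For males that fail to remate, we will estimate plug size from seminal vesicle mass, but only if it predicts plug mass among those that do. Intact archive plugs will not fill the gaps, since these can be fused.

We will tabulate section positions, masses and totals, and state the number of trials excluded. Those trials remain eligible for retention summaries, with visual judgements flagged as unconfirmed.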